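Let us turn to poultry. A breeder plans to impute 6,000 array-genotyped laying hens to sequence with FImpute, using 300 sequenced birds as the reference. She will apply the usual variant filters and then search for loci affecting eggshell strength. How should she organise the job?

Start with whole chromosomes. In sheep, a few megabases can kill a run, so if hers crashes, my first try would be dropping a block that Minimac3 imputes badly. Separately, drop as many variants elsewhere. Unless only the first deletion helps, investigate memory, inputs and other regions.

I'd bet finished runs hide bad patches too. Hold out sequenced birds, mask them to the array, impute, and average the hidden variants' correlations with the truth per megabase.

She should exclude only confirmed blockers, and keep windows under about 0.7 with a warning.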